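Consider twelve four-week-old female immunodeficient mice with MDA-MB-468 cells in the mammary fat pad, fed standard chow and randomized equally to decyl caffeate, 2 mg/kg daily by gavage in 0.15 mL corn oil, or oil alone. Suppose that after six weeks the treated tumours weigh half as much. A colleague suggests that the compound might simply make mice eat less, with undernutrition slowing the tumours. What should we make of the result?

We would first read this as decyl caffeate slowing tumour growth. The mice were randomized, and both groups share the chow, the handling, the gavage and the calories in the oil, leaving the compound as the only systematic difference.

Eating less can slow tumours, so we should ask how much less it would take. To halve tumour weight, we would expect to need a substantial, sustained shortfall, as a rough estimate a quarter or a third of normal intake. Four-week-old mice are still growing, and six weeks of that would leave them obviously smaller and thinner than the controls. A slight dip in appetite would not be enough.

We then ask whether this treatment is likely to cause such deprivation. A 20 g mouse receives about 40 µg a day of an ester whose hydrolysis products are a common dietary phenolic acid and a fatty alcohol. That is an unlikely cause of weeks of marked anorexia, and delivery by gavage means it cannot make the chow taste bad. Our colleague's explanation therefore requires a surprisingly potent effect on appetite, and one that would be conspicuous in the routine welfare weighings.

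The straightforward reading holds. With six mice per group, the size of the effect is approximate, but provided the difference stands clear of the scatter between animals, we conclude that oral decyl caffeate inhibits growth of these xenografts, with undernutrition an unlikely explanation.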